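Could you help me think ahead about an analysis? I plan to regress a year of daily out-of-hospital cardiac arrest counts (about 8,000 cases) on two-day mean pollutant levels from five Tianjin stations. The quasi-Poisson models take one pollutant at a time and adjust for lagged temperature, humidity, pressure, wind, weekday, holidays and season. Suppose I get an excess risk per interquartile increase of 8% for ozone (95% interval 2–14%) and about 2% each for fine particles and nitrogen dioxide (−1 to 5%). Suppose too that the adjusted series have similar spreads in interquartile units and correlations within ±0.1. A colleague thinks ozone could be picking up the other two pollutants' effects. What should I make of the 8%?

Let's start with what the coefficient responds to: whether arrests run higher on days when ozone is higher than the weather, calendar and season predict. Another pollutant can lend ozone its effect only to the extent that its own leftover variation tracks ozone's.

So we imagine that ozone does nothing and ask what we would see. The borrowed effect is roughly the other pollutant's effect, times the adjusted correlation, times the ratio of their spreads. With similar spreads, that is 2% times 0.1, or 0.2 percentage points each, and 0.4 if both push the same way. Putting both at their upper limits of 5% gets us only about one point. To supply all 8%, each would need an effect of several tens of percent, which their own models would have shown. Ozone's wider interval does hint that its adjusted spread is smaller, but even halving it raises our rough figures only to 0.8 and two points.

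What else could give this signal? Heat is the natural candidate, because hot, sunny days make ozone and also strain the heart. We have already adjusted for lagged temperature and season, though, so only a poorly captured part of that effect could leak through. Provided the temperature term can bend upward at both extremes, we have no particular reason to expect leakage approaching 8%.

We can therefore read the 8% as an ozone association that fine particles and nitrogen dioxide do not explain. A model containing all three should leave it at roughly 7.5 to 8.5%, with much the same interval, which would answer your colleague directly. We should report it as an observational estimate compatible with 2 to 14%, without claiming that ozone is demonstrably more harmful than the other two, since that difference is itself uncertain.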